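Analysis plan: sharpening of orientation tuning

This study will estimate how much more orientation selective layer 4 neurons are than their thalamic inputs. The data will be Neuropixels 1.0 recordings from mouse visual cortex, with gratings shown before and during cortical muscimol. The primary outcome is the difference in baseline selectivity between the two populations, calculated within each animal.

Muscimol can suppress thalamic axons by roughly 80%, so requiring unchanged rates would put inputs in the cortical group and distort the outcome. We will instead compare drug/baseline rate ratios among stable units in nearly silenced regions. Putative inputs must retain more firing than their neighbors and show, in averaged raw waveforms, a second peak longer than 1 ms across over 10 channels. Discordant units will enter neither group. Because support across laboratories is mixed, we will verify that thalamic tetrodotoxin eliminates the inputs' residual firing before comparing selectivity.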